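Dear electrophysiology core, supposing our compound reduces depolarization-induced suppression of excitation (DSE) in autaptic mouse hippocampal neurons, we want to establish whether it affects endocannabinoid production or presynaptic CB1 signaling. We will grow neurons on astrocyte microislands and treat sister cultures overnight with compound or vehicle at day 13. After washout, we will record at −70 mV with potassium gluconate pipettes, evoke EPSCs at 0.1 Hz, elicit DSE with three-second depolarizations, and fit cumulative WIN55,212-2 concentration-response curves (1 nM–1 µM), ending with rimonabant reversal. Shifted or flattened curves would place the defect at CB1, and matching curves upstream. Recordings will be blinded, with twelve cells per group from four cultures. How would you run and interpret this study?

Your comparison depends on WIN55,212-2 being a faithful substitute for the transmitter it bypasses. DSE in these neurons is carried by 2-AG, a structurally different, rapidly metabolized lipid that reaches CB1 as a brief pulse. WIN is a stable, efficacious synthetic agonist applied for minutes. It should reveal receptor loss or general uncoupling, but allosteric effects at CB1 can depend strongly on the agonist. A retained modulator, or a lasting change in a receptor partner, could weaken 2-AG signaling while sparing WIN, though labs report conflicting results on whether WIN responses are really spared. You would then see matching curves and wrongly blame production. Faster 2-AG breakdown could give the same pattern.

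Other concerns are less serious. Receptor reserve could conceal CB1 loss at a saturating dose, but your full curves should expose it as a rightward shift. WIN washes out poorly, which cumulative dosing accommodates provided DSE is measured first and each response reaches a plateau. Rimonabant reversal helps distinguish inhibition from rundown, although overshoot could reflect relief of tonic CB1 activity. Potassium gluconate pipettes and three-second steps suit autaptic DSE.

I would keep the design and make one addition: a 2-AG concentration-response curve in both groups, using fresh solutions on coverslips never exposed to WIN or rimonabant, after measuring DSE in each cell. If DSE falls while responses to both agonists are preserved, reduced production or delivery of 2-AG becomes the likely explanation, including reduced calcium entry during the step. If both curves weaken, suspect CB1 or its downstream release machinery. If only the 2-AG curve weakens, suspect an agonist-specific receptor effect or increased clearance. I cannot say whether your compound behaves this way, but I am fairly confident that matching WIN curves alone would risk putting the defect in the wrong place.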